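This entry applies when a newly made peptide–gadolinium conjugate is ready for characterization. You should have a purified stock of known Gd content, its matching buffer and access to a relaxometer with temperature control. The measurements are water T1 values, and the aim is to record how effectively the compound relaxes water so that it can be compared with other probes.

1. Prepare eight dilutions covering 0.02 to 2.5 mM Gd. Self-association may double relaxivity across this range, yet a narrow series can look linear.
2. Replicate the blank and weakest dilutions, because small errors matter most there.
3. Compute r1 = [1/T1 − 1/T1(blank)]/c for each dilution, in seconds and mM, because a pooled slope hides changes.
4. Record one relaxivity only if the results are constant. Otherwise, record each with its concentration and compare probes near their intended levels.
5. Test every conjugate, because the evidence is too sparse to predict which will associate.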